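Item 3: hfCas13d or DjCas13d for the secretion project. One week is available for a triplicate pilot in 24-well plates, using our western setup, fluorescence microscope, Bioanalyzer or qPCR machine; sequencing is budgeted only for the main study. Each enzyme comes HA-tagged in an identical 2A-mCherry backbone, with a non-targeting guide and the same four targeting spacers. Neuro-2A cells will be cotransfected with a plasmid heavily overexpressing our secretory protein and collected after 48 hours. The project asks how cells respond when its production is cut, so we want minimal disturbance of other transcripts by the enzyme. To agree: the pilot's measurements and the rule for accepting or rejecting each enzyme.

Cas13 cuts bystander RNA once it binds its target, so a heavily overexpressed transcript is a demanding and appropriate test. Identical backbones and spacers make the comparison fair, and the HA tag will show whether an enzyme looks clean merely because it is poorly expressed. The convenient readouts of collateral damage would be mCherry loss and ribosomal RNA cleavage on the Bioanalyzer.

Those readouts, however, treat cellular RNA as one well-mixed pool. A secretory protein's mRNA is translated on the endoplasmic reticulum, and Cas13 is active while bound to its target, so damage may concentrate among other messages on that membrane. The mCherry message is translated mainly on free ribosomes, and the Bioanalyzer averages over all ribosomes, including those in untransfected cells. An enzyme could pass both tests while depleting secretory and membrane protein transcripts. In the main study, that loss would look like a biological response to reduced secretory load.

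The pilot therefore needs qPCR of both transcript classes. Abundant ER-translated messages such as Bsg, Cd63 and Lamp1 can be compared with cytosolic ones such as Gapdh and Hprt, using equal RNA input. Stress-regulated genes such as Hspa5 are unsuitable because successful knockdown could legitimately lower them. Untransfected cells will dilute any loss, so the mCherry-positive fraction in non-targeting wells is needed to interpret its size.

Run all five guides with each enzyme in triplicate, measuring the target and this panel by qPCR, mCherry by microscopy and HA by western. As working thresholds, accept an enzyme if at least two spacers reduce the target by 70% relative to its non-targeting control, while mCherry and both transcript classes fall by less than 20%, allowing for the transfected fraction. Reject it if the ER class fails, even when mCherry is intact. If both pass, take the one with less ER transcript loss at comparable knockdown. If neither passes, lower target expression and retest before paying for sequencing.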